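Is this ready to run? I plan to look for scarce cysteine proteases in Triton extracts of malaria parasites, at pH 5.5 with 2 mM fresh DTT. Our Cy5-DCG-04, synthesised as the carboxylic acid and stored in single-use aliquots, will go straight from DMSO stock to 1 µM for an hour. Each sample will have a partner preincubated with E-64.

**Best answer:** Oxidation of the catalytic cysteine is the usual worry, but your fresh DTT covers that.

What made me pause was a probe going directly into an extract. Such reagents often carry a group that gets them through membranes and is then removed by the cell. Extracts may remove it poorly, probably leaving a less selective molecule. With standard Cy5-DCG-04, an ethyl ester, most bands can be nonspecific when targets are scarce, so an hour in 10 mM NaOH and 10% DMSO is advisable beforehand.

That problem requires an ester, however, and your probe has none. You already own what the treatment would produce, and base could only risk damaging the epoxide and dye. Dilute it from stock as planned, label for an hour in the dark, and count the bands that E-64 competes away.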